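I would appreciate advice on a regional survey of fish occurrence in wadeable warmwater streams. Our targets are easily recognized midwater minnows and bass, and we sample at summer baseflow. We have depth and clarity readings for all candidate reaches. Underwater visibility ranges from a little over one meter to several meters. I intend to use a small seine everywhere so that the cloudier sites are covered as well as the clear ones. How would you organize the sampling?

I would snorkel across that whole range. A seine also loses effectiveness in cloudier water, so it will not even out your sites. Underwater observation often detects such fishes twice or three times as frequently, and it can remain better at around one meter of visibility. Deeper water, up to roughly 0.4 m, helps the observer without helping the net.

Cover 100 to 200 m per reach, moving slowly upstream, at least twice in the season. Reserve capture for visibility under a meter, very shallow water, or fish needing identification in hand.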